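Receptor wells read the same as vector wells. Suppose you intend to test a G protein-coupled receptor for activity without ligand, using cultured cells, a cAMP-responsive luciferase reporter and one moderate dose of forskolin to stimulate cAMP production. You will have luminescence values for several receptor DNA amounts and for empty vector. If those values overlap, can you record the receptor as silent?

Not yet. The reporter shows the balance between Gs, which raises cAMP, and Gi/o, which lowers it. The ADGRA3 C-terminal fragment drives both and reads almost flat in HEK293T cells at 5 µM forskolin. If your receptor behaves similarly, you would discard an active protein.

Repeat the DNA series at 0, 5 and 50 µM forskolin for 5 hours, using one protocol. Run everything with and without a plasmid for pertussis toxin S1, which uncouples Gi/o apart from Gz. Divide by empty-vector readings matched for treatment and total DNA. Verify surface expression and include known Gs and Gi receptors.

A change of direction, or a rise uncovered by S1, indicates masking. Confirm it by comparing Gs knockout and parental cells at 5 µM, looking for inhibition once Gs is gone.

*How much can I trust this, and what if it doesn't give a clear answer?*

With the ADGRA3 fragment, S1 uncovers a modest rise in HEK293T, and knockout uncovers modest inhibition in HEK293A. Complete cancellation isn't established for other receptors. Knockout also cuts the HEK293A forskolin response about tenfold, so if your signal becomes too small, test Gi upstream with an energy transfer sensor of G-protein dissociation. If all conditions stay flat despite good expression and working controls, report no detectable ligand-independent Gs or Gi activity in this assay.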